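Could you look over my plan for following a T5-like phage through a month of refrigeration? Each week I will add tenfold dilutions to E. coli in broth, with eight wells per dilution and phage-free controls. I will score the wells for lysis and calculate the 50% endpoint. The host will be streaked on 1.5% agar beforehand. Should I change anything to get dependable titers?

Your plan can stand. Gel choice matters when a titer comes from plaques: this kind of phage gives severalfold lower counts in 0.5-0.75% agar than in 0.3%, and dilute agarose gives fewer, smaller plaques than equally dilute agar. Your infections take place in broth, where there is no gel to lower the count. The streak plate only supplies the host. Hold the inoculum, incubation time and scoring rule constant, and confirm that the controls turn cloudy. Run the dilutions as planned and report 50% infectious doses per milliliter.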